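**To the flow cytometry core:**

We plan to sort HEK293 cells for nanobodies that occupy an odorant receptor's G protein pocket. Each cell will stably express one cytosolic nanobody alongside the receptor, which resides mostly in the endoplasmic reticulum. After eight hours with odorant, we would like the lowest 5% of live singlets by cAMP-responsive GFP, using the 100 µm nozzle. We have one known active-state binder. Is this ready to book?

**Reply:**

Your candidates will spend days alongside a target that seldom gets to where it works. In such circumstances a stabilizing partner may rescue stranded molecules, and the extra numbers can outweigh any obstruction of each one. If a nanobody releases your receptor from the reticulum, its cell could brighten, and we would send it to waste.

In yeast, active-state nanobodies can boost an angiotensin receptor's agonist response twofold to more than tenfold while leaving basal signal alone, apparently through chaperoning. Another suppresses the adenosine A2A receptor, so occupying the pocket doesn't establish a direction. For your cells, enhancement is only a suspicion, and a pilot is needed before booking.

Please express your known binder and an irrelevant nanobody exactly as the library will be expressed, and titrate odorant on both. Send us background-subtracted ratios at zero and maximal dose. If the binder dims the cells, your gate stands. If it brightens them, we'll take the upper tail with odorant, followed by a second sort without odorant for cells at control baseline.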